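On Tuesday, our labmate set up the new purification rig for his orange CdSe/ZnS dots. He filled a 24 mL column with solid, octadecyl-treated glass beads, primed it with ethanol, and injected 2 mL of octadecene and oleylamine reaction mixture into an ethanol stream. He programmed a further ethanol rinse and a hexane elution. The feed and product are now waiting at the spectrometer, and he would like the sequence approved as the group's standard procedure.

I would keep the hardware and revise the solvent order before approving this. Loading in ethanol leaves less oil on the beads and turns the dots into agglomerates that have no grip of their own. Capture should therefore suffer, although the size of the penalty is not established.

He should prime and load with methanol. Because the crude is immiscible with it, the oil wets the treated glass, helped by oleylamine, and anchors the dots in a liquid coating. A vial of beads, crude and methanol shaken under ultraviolet light should show that coating glowing.

After loading, he should run roughly two clearance volumes of methanol, where one clearance volume flushes out 99.5% of an injected dye. Ethanol belongs next, limited to about half a clearance volume, because it extracts impurities efficiently but can carry dots away. The hexane step can stay.

To judge the revision, he can multiply dilution-corrected first-exciton absorbance by volume and take the ratio of product to feed. About four fifths is a provisional target.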